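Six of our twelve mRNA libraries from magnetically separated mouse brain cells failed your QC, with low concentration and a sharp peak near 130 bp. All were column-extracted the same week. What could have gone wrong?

The 130 bp peak is almost certainly adapter dimer, which takes over when too little usable RNA enters the prep. These are the likely causes, in order.

1. Input was too low. Separated brain cells yield little RNA, and NanoDrop overestimates dilute samples. Adult neuron fractions can be especially small, though yields vary widely between labs, so check your cell counts. Remeasure the RNA by fluorescence and dilute the adapter to match the input.
2. The RNA was degraded, so poly(A) selection recovered little. Run a Bioanalyzer Pico chip, and switch to ribosomal depletion if RINs are below about 7.
3. Ethanol or guanidine carried over and inhibited the enzymes. Repurify, including a dry spin.
4. Material was lost during bead cleanup, especially if the failures were processed together. Check bead ratios and avoid overdrying.

Start by comparing RNA amount, integrity and cell type between passes and failures. If those match, look at the last two causes.

Where a library peak remains near 300 bp, a 0.8x to 0.9x bead cleanup may rescue it. Extra PCR before that mostly amplifies dimer. Otherwise, remake with a low-input kit such as SMART-Seq, ideally for all twelve so that prep method doesn't confound your comparison.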